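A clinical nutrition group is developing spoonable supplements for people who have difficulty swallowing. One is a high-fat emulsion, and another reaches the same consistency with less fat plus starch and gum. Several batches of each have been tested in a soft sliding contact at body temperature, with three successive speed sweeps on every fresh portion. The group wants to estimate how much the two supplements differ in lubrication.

Begin with what produces a reading. Each portion enters nearly intact and is then sheared and held warm. At speed v, the friction of portion j in sweep k can be written as

μ_jk(v) = a(v) − d_k(v) + e_jk(v).

Here a is the product's first-sweep friction, d_k is its accumulated drop, with d₁ = 0, and e is random variation. Portions share d_k only if they share a history, so fix the load, temperature, rests and speed program.

Averaging over N fresh portions at fixed k reduces the noise and preserves the state:

m_k(v) = Σ_j μ_jk(v)/N ≈ a(v) − d_k(v).

Take the standard deviation over those same portions, and use independent batch means when judging recipes.

Now subtract the high-fat product H from the lower-fat product L:

gap_k = (a_L − a_H) − (d_Lk − d_Hk).

This is the decisive result. Sweep 1 gives the initial gap, whereas later sweeps subtract the difference between the drops. If L starts higher and falls further, the gap can approach zero. Deleting sweep 1 then hides the difference, and pooling three sweeps leaves about a third of it if both later gaps vanish. Extra portions cannot repair that bias.

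It follows that you should plot both products against log speed in a separate panel for each k. Retain the slow speeds, where the boundary peak may separate them most. At that peak, calculate (μ_j1 − μ_j3)/μ_j1 for each portion and compare the products' fractional drops.

The term d could also contain surface changes. To check, keep one pin set per batch and clean it between portions. Permanent wear cannot reset, so a drop that recurs with every portion, especially one that depends on the product, points toward sample change. Deleting sweep 1 is justified if it reflects conditioning alone. Pooling requires agreement within replicate scatter for both products.

Nothing in this derivation identifies which sweep resembles swallowing. Correlate any sensory ratings with each sweep at each speed, and test promising relationships on new supplements.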